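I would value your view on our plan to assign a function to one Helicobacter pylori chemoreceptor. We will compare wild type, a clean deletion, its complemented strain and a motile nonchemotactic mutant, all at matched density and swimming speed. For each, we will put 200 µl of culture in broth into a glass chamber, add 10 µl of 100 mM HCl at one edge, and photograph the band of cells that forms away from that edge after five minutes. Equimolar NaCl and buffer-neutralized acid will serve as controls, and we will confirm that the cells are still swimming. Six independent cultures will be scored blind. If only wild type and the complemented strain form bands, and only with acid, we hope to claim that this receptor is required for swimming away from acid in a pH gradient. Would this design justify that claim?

Your strains make the genetic part persuasive. Complementation argues against a second mutation or a polar effect, and matched speed and density exclude simple differences in swimming or cell number. If acid merely immobilized cells or swept them into a line, the nonchemotactic mutant should form a band too. The salt and neutralized acid controls cover chloride and the disturbance of adding liquid. I would believe that the band requires acid, chemotaxis and this receptor.

Does a missing band mean that cells failed to swim away? A band appears when many cells accumulate in one narrow region, which depends on what lies on both sides of them. Cells could retreat from the acid and spread through the rest of the chamber without producing one. A photograph at five minutes could score that retreat as no response.

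This matters particularly for H. pylori in broth, because the cells reshape their chemical surroundings. Acid opens their urea channel, allowing abundant urease to consume any available urea and release ammonia and carbon dioxide. That changes the local pH and can create a gradient of urea, itself an attractant for this organism. Your acid could thus set up several gradients within minutes. Neither control would reproduce them, since neither lowers the pH.

Suppose your receptor senses one of those secondary signals and helps concentrate cells into a band, while other receptors detect the acid. The deletion would still flee acid but form no band, complementation would restore the band, and all six cultures could agree. You would obtain your entire predicted pattern with a receptor that is dispensable for acid avoidance. I cannot say that this is the likelier explanation, but nothing in the design separates it from yours.

I would therefore claim only a requirement for acid-induced band formation. To go further, film the same four strains, washed and dilute in defined medium without urea, during the first seconds beside a small acid source. If the deletion fails to retreat while wild type and the complemented strain do, your stronger claim would be justified.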